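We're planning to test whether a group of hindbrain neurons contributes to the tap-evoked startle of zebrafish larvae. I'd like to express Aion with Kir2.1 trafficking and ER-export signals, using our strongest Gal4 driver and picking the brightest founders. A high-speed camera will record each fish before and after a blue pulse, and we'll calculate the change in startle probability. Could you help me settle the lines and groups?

Each startle score will reflect both the effect of carrying the channel and the effect of your pulse. Comparing a fish with itself shows only the second. In fly larvae, strongly expressed Aion with these signals can impair behavior before activation while still giving light-evoked inhibition. That hasn't been established for fish, so build a check into your design.

Keep dim and moderate founders as well as bright ones, and start with modest expression. In flies, the starting level depends on the opsin: 5xUAS for Aion, but the validated 20xUAS lines for KCR1. Choose your fish line by its behavior.

Raise driver-only and effector-only siblings alongside the expressing fish, and tap all three groups before giving any activating light. If the expressing fish differ, remove stray light from the rig, close the channel with 595 nm light and tap again. If they recover, improve light control during sorting and testing. If they remain abnormal, try a weaker line and repeat.

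Take forward a line with control-like startle, confirm inhibition and recovery, and use it for your hindbrain experiment.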